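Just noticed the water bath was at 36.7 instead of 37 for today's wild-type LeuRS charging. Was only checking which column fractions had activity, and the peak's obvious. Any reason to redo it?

No, there's no reason to redo it. A difference of 0.3 °C changes the rate by a few percent at most, and all the fractions were in the same bath, so the peak will be in the same place. Note the actual temperature in your notebook, pool the active fractions and carry on.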